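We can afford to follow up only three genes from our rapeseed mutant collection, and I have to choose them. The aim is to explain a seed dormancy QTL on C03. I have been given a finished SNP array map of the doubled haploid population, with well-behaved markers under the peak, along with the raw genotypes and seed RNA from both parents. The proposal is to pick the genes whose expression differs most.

That ranking depends on which copies each parent has, and the finished map cannot tell me. A marker can segregate 1:1 inside a lost C segment, probably by detecting its A counterpart. If A has been duplicated in its place, total expression might even rise, and I could order mutants in a supposedly overexpressed C gene that the parent does not possess.

I will first return the rejected markers to their physical positions and see whether consecutive ones are blank in one parent and a matching half of the population. Then I will amplify parental genomic DNA with primers common to both homoeologues and read the distinguishing bases by Sanger sequencing. Paired peaks support two copies, while A peaks alone suggest C has been lost.

Long reads can settle a suspected replacement, because depth over the chromosome average would be near zero for C and two for A. My shortlist would then draw on every lost, doubled or interrupted gene, with expression measured separately for each copy. Since these genes all change together, only functional tests can show which affects dormancy.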